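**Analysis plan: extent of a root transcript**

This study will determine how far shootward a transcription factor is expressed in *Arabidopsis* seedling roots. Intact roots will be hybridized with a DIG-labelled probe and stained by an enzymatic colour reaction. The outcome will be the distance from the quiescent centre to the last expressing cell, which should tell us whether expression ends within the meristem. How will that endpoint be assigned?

We will validate the stain's edge first. Colour shows a shorter SPCH domain than fluorescence in *Callitriche japonica* leaf primordia, which makes this a risk to check in roots.

Size-matched roots, hybridized together under the fluorescence protocol, will be allocated to routine development, extended development, or tyramide fluorescence with clearing and confocal microscopy. Every arm will include sense controls, and fluorescence will count only as clustered granules absent from them. Matching endpoints will justify routine staining. Otherwise, we will adopt extended development if it cleanly recovers the additional cells, and fluorescence if it alone reveals them.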